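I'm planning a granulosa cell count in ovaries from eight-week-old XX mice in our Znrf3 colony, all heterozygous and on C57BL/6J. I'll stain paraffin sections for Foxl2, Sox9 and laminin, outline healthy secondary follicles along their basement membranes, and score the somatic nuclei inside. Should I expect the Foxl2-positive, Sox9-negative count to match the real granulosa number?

You are naming cells by a marker pair, and that can inflate a count when other cells in the sample share the pattern. When rat fat stromal cells are reprogrammed, for example, incompletely converted cells display the oligodendrocyte marker O4 and pass for successes.

For this to happen, a second population must lie within the area scored. Sex-reversing XY Znrf3 fetal gonads have one: Foxl2-expressing supporting-like cells, which appear to extend past the rete and make even a Pax8-assisted count provisional. Your outlines contain no such rival. The somatic cells inside a healthy follicle's basement membrane are granulosa cells, as anatomy establishes independently of Foxl2.

So expect a close match, with nearly every enclosed somatic nucleus Foxl2-positive and Sox9-negative. Leave out the oocyte, score sections passing through its nucleus, and report the counts as granulosa cells per follicle section.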